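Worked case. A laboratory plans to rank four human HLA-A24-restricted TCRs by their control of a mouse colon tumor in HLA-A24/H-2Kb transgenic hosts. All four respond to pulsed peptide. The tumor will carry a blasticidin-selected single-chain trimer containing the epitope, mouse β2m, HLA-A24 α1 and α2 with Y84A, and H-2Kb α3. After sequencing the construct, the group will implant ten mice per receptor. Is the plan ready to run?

Poor binding of mouse CD8 to human HLA is the familiar objection, and the mouse α3 domain already answers it.

That solution, however, creates a hybrid, while the rest of the construct follows conventions established in molecules from a single species. Such conventions need not survive a change of partners. Sequencing verifies that the parts were joined correctly, but cannot show that a receptor recognizes the product.

The closely related HLA-A2/H-2Kb trimer gives grounds for caution. With mouse β2m and either Y84A or a disulfide trap, it can entirely fail to stimulate a proven TCR. Because the cause is unknown, the same failure in HLA-A24 is only a suspicion. If it occurred, all four receptors would appear ineffective, and forty mice would yield no ranking.

The plan therefore needs a culture pilot. For HLA-A2/H-2Kb, the best-supported starting point is human β2m, native Y84 and H74L, with their individual contributions unresolved. H74L is an HLA-A2 substitution and should not be copied blindly into another allele. The group should build a human-β2m, native-Y84 version beside the planned one, each with an irrelevant-epitope control, and measure killing and cytokine release. Peptide-pulsed cells expressing the untethered chimera supply the positive control. If those are recognized and neither trimer is, β2m species and groove substitutions should be varied separately. Only a trimer that elicits an epitope-specific response should go into mice.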